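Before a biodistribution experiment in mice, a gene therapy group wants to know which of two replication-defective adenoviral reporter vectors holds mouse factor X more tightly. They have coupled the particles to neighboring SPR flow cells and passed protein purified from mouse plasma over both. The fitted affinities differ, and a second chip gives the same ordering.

Start from the protein's origin. Purification from plasma can leave some activated factor Xa, which interferes with SPR on certain adenovirus types only. Identical injections can thus bias one flow cell, and a second chip repeats the bias.

Proteolysis needs the active site, whereas factor X binds hexon through its Gla domain, so one can be blocked while sparing the other. Hence, give the whole stock 30 minutes on ice with the irreversible inhibitor GGACK at 125 µM, dialyze, and remeasure on fresh surfaces. Comparative data are lacking, so check mock-treated protein on separate surfaces.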